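The antibody MEM154 binds strongly to one variant of a receptor on donors' natural killer cells. On engineered cells carrying that very variant, it may barely register, probably because they display far less receptor. They are then mistaken for the other variant.

Neurons can be overlooked too. A dilute viral vector that triggers fluorescence in the hippocampus can leave infected cerebellar cells unlit, probably because they require more copies. A richer mixture labels some of them.

Both procedures suit responsive targets and give false negatives on others.

**Worked case**

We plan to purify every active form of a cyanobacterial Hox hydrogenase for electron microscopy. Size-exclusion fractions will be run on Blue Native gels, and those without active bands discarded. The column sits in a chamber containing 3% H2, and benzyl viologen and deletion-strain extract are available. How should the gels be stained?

Material will be thrown away on a negative result, and a mild test returns negatives for anything below its threshold. Hydrogen takes the vector's role, while demanding complexes resemble the faint cells. Chamber gas can leave even a major Hox complex unstained, by an unresolved mechanism, so a valuable fraction could be lost.

Choose fractions under 100% H2, because hydrogen pressure can decide which forms show. Seal each gel, with a deletion lane, in anoxic 1 mM benzyl viologen. Flush at a safely vented station, maintain the gas, and photograph until no further bands develop. A matched chamber-gas gel provides a comparison, but never grounds for discarding a fraction.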